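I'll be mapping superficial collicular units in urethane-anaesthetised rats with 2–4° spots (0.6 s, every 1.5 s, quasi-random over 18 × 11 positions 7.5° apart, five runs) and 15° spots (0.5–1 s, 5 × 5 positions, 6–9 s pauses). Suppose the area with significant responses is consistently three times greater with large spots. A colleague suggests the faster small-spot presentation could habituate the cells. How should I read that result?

Your colleague is right that superficial collicular cells habituate, but this depends mainly on repeated stimulation of the same part of the field. Your 1.5 s interval is the rate for the whole display. With 198 positions, each location is revisited only about every five minutes. A field covering four to ten positions receives a spot roughly every 30–75 s on average, with only occasional close pairs. Your large-spot run takes about three to four minutes, and if several positions drive the cell, it is stimulated at broadly similar intervals, and more strongly.

For habituation to explain the result, the many small flashes falling outside the field would have to suppress the cell enough to erase two thirds of its responsive area. That is unlikely with such sparse stimulation. You can check in the same recordings by comparing the first and fifth runs, and responses that did or did not follow a nearby flash.

Spot geometry matters more for the interpretation. A 15° spot reaches the field while its centre is still 7.5° beyond the edge, compared with 1–2° for a small spot. As a rough example, a 13° field would map as 28° across with large spots and 16° with 3° spots, which is about threefold in area. For a 40° field, the same overlap gives only about 1.6-fold. Large spots can also sum weak input at the margins and bring it above threshold.

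I would read the result as a real dependence of the mapped area on stimulus size, with habituation an unlikely cause. Before attributing it to additional distant input, blur each small-spot map with the 15° disc and sample it on the large-spot grid. Agreement would mean that overlap is sufficient, while responses extending beyond that prediction would point to summation of weak peripheral input, provided stray light is excluded.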